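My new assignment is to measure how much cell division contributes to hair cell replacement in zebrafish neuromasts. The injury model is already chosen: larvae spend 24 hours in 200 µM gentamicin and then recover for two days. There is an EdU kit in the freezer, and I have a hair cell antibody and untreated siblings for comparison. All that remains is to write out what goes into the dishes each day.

Hair cells will start dying early, so their replacements' precursors may be through S phase by washout. If I wait until then to add EdU, I could miss the whole increase over controls. I will therefore include 500 µM EdU throughout the gentamicin day, give siblings EdU alone, and chase both in plain medium for 48 hours before counting labeled hair cells. Treated fish should exceed controls. Direct evidence for this timing is slim, so I will also label one spare dish after washout to compare.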